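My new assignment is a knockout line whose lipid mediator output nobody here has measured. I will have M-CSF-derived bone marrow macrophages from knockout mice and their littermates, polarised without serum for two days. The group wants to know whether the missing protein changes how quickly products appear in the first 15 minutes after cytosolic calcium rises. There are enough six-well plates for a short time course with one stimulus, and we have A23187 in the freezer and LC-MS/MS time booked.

A rushed write-up would call these amounts the cells' full biosynthetic capacity, which they could badly understate. Polarised mouse marrow macrophages can answer a short ionophore pulse weakly. When the aim is a broad cyclooxygenase and lipoxygenase profile, 3 hours with 1% v/v sterile-filtered Staphylococcus aureus-conditioned medium is the better default.

But I have been asked about the minutes after calcium rises. That is exactly the event A23187 produces, whereas hours of exposure to mixed bacterial factors would not isolate it. Ionophore is the right reagent, and my plan is the ordinary one.

First, I will pair knockouts with littermates of the same sex, because cells from females can produce severalfold more. I will exchange the medium for 1.5 mL of warm PBS with 1 mM calcium chloride per well.

Next, I will add A23187 to 2.5 µM at 37 °C and stop separate wells at 0, 2, 5 and 15 minutes, staggering the additions to keep the timing exact. Each genotype and phenotype needs time-matched solvent wells, and I also want a blank without cells.

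To stop each reaction, I will pipette the buffer into 3 mL of ice-cold methanol spiked with deuterated standards. The tubes will sit at −20 °C for over 2 hours before spinning, acidification, C18 extraction and injection. The cells left behind will provide viability and protein readings.

Finally, I will confirm induction by dividing protein-normalised stimulated amounts by solvent amounts, plot product against time, and compare the early slopes between genotypes.

Reports of how strongly these cells respond are inconsistent, so I will run one littermate plate ahead to check that the main products are quantifiable at the early times. I will report the outcome as rapid calcium-driven synthesis.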